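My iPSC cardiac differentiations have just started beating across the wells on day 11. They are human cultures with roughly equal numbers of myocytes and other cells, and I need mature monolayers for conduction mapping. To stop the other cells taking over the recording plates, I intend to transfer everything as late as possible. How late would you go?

I would transfer on day 15, and no later than day 18. At around day 20, cardiomyocytes in mixed cultures can lose much of their ability to rebuild a connected sheet. Waiting therefore risks missed beats and wave breaks, even when the myocyte fraction looks fine. Do all the maturing on the recording plates, allow at least 10 days before mapping, and keep undissociated wells for comparison. Few lines have been examined, so confirm the window in yours with transfers on days 14, 18 and 24, all mapped at the same age.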